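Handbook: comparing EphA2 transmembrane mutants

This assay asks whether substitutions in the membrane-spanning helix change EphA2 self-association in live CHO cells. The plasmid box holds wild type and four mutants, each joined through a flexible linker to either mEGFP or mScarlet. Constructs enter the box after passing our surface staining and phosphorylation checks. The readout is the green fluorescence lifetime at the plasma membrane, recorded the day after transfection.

1. Prepare ten wells each session, giving every receptor one green-only well and one green-plus-red well. Mutants that pass our checks may still have baseline lifetime shifts as big as the FRET response. Include a separate crowding control.

2. Read the green-only wells first, with fixed settings. Such shifts are unexplained and of unknown frequency, so only measurement rules them out.

3. Report 1 − (green-plus-red lifetime/green-only lifetime) within each receptor's pair of wells, using amplitude weighting. Substituting wild type's denominator understates transfer when the mutant's donor is longer-lived and overstates it when the donor is shorter-lived.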